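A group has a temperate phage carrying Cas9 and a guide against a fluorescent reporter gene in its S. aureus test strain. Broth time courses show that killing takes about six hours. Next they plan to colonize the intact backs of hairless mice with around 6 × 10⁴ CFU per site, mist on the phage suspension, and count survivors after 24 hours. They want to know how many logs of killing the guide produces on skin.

Phage-delivered Cas9 kills only after the recipient bacterium has made the enzyme and guide itself. Survivor counts therefore reflect conditions during the hours after DNA entry. A mist lasts about 15 minutes on skin, which may allow adsorption but probably leaves cells too dry for expression. A sound construct can then appear inert at hundreds of particles per cell. The procedure follows from this mismatch.

1. Since water must remain for hours, replace the mist with a sterile hydrogel free of antimicrobials. Verify that phage stay active in it and that it does not kill the strain.
2. Since dose equals multiplicity of infection times CFU at treatment, a multiplicity of 500 requires 3 × 10⁷ particles. Dividing by a 10 µL stock volume gives 3 × 10⁹ particles/mL. Gently blend that volume into about 40 µL of gel shortly before dosing.
3. Since wetting can itself alter growth, prepare non-targeting phage and phage-free gel in the same way.
4. Since untreated margins contribute survivors, coat the entire patch on the anesthetized mouse, dispensing with a positive-displacement pipette. Leave it wet, and let the animal wake alone without loose bedding.
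5. Since the argument depends on lasting moisture, time it in a pilot against the six hours needed in broth. If the gel dries or is groomed away sooner, give every group more gel or a non-absorbent cover. Recover bacteria from covers at harvest.
6. Since the two phage groups now differ only in their guide, log killing equals mean log₁₀ CFU for non-targeting gel minus mean log₁₀ CFU for targeting gel. If this is near zero, examine hydration before altering dose or guide.

The supporting evidence is slim and confined to recently colonized skin, and better retention could also explain a benefit. Adding both phages in buffer will show whether the vehicle matters for this strain.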